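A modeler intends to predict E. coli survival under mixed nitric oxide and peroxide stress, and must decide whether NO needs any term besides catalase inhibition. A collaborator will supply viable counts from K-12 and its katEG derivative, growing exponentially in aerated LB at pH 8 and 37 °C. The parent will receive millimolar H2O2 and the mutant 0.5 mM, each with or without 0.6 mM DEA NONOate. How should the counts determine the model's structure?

Each count divided by its starting count gives a surviving fraction. Let P be that fraction for peroxide alone, N(d) for donor alone at dose d, and C(d) for both. Independent action predicts C(d) = P × N(d), so define

R(d) = C(d) / [P × N(d)].

If catalase were NO's only target, no dose would push R below one in the mutant. That prediction covers every d, so a single dose cannot confirm it.

The planned dose is particularly misleading. The mutant shows no sensitization at 0.6 mM, yet R falls below one at 0.06 mM. Fitting only the planned counts would discard a real pathway, which runs through respiratory blockade and the flavin reductase Fre.

Request mutant counts at 45 minutes for zero, 0.06 and 0.6 mM donor, with and without a peroxide dose that only halts growth. The cause of the high-dose failure is unknown, so do not encode a mechanism for it as fact. If R lies below one by more than replicate scatter at either dose, include a catalase-independent term.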